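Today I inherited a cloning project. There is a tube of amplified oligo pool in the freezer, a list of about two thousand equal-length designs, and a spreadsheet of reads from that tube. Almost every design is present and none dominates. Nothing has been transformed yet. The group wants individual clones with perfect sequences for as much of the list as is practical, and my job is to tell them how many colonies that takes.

My first impulse is to sample from the spreadsheet until most designs turn up. But what would I be sampling? It describes the tube, and ligation, transformation and plating all stand between the tube and my toothpick. Together they can leave an even pool very lopsided, however alike the inserts look. Correcting for synthesis errors would not capture that, and I cannot rely on screening for difficult sequences either.

So I will label that simulation a best case and warn the group that we could end up with around half the list. I hold that number loosely, since it has little data behind it and some libraries come through fine. Our plates will settle it.

First, I need an estimate of independent transformants, and it should dwarf the pick. I will keep liquid recovery brief, as daughter cells bring nothing new.

Second, and above all, I will sequence what grew. That means sacrificing representative plates with many more colonies than we would ever pick, extracting their plasmids together and amplifying as little as possible. The rest of that transformation's plates go in the fridge.

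Third, I will thin the tube and plate reads to equal totals. Dropouts, poor correlation or a rise in the Gini coefficient would tell me the pool has shifted.

Fourth, I will read a few dozen single colonies to estimate how often a pick is pure and readable (u) and how often such a clone is perfect (q). With plate frequencies as p, I will compute the mean of 1 − (1 − u·p·q)^N over the entire list, leaving unseen designs in as zeros. The pick number N comes from that curve.

What if it stalls too low? Picking harder will scarcely reach designs that barely made it onto the agar. I would propose a fresh, independent cloning or a smaller order of the absentees.

Finally, I will work in batches, charting unique perfect designs against picks and reforecasting if we trail. We quit when remaking becomes the cheaper way to gain a design.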